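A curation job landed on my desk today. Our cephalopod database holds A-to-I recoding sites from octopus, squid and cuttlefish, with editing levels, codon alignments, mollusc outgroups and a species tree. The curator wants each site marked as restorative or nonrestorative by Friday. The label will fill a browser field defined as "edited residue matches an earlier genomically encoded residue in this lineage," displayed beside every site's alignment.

The word "restorative" makes me pause, because it often gets read as "merely compensatory." An ancestral G shows that G was once tolerated, and adaptive editing predicts that too. If I were judging the value of editing, I could not discard sites on that basis. I would bound how many must prefer G if editability had no value, then test whether enough had become G. Labs get conflicting replacement rates in coleoids, for unresolved reasons, so anyone doing that should check different species sets and rules for calling ancestral editing.

But this field is defined as a match to an earlier residue, and every site stays on display. It asks about history and makes no claim about fitness. Ordinary ancestral reconstruction answers it, so I will go ahead.

1. I will check orthology, reading frame and alignment quality around each site, since a shifted codon gives a false history.

2. I will translate the genomic codon and then the edited codon, reading inosine as G. Codons with more than one edited position get a flag.

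3. I will reconstruct amino acids at the internal nodes by maximum likelihood, rooting the tree with the outgroups. The input must be genomically encoded residues, because a transcript consensus can carry the edited base.

4. I will follow each lineage back toward the root. A site is restorative if a well-supported ancestor encoded the edited residue, and nonrestorative if the reconstruction confidently shows that none did.

5. I will mark the remainder as unresolved, storing the node and its probability with every call.

6. I will repeat the reconstruction on plausible alternative trees and flag any labels that change.

Most of my time should go into the alignments and outgroups, since they decide whether the labels are right. The curator can then have the field as requested.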